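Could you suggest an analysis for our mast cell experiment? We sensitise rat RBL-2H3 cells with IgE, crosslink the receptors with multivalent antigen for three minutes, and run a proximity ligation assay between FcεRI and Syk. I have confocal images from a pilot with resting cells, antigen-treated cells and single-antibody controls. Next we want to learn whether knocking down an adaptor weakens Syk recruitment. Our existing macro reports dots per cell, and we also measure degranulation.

Use the pilot to choose your readout before opening any knockdown images. Crosslinking clusters receptors, so added association might produce bigger dots without producing more. Your macro would miss that. Such enlargement can occur with STIM1 and Orai1, although results vary among labs for untested reasons, so you need to check whether it applies to mast cells.

1. Draw cell boundaries independently of the dots in unsaturated images, and subtract background.
2. Fix one threshold per experiment from the single-antibody controls, making sure resting dots survive.
3. Run Fiji's Analyze Particles with a minimum size for noise. Leave out watershed, circularity filters and tight upper size limits, which split or discard large dots.
4. Record each cell's count, total area, integrated intensity and mean dot area (total area divided by count, undefined without dots).
5. Repeat the pilot and adopt whichever measure most reproducibly separates antigen-treated from resting cells. That may be count.

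Then compare antigen responses between lines across independent experiments, amplifying compared samples together for equal times. Confirm that area and intensity agree, that small threshold shifts preserve the conclusion, and that it fits your degranulation data.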